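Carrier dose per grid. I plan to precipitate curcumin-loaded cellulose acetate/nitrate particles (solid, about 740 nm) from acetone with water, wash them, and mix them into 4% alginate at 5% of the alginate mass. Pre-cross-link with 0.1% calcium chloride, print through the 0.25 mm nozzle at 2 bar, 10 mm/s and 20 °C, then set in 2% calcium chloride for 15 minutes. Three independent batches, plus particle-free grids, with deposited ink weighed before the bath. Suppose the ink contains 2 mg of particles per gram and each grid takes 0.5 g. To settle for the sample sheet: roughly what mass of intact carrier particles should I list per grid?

Extrusion carries the particles along in the alginate, and calcium then gels the matrix around them, trapping them in place. Could the nozzle rupture them? At 740 nm they are over 300 times narrower than the bore, so they will not be pinched. Assuming a nozzle about 1 cm long, 2 bar gives a wall shear stress of roughly 1 kPa, whereas solid cellulose esters need megapascals to yield. They will pass through intact.

Weighing before the bath gives the deposited ink mass, unaffected by later swelling or shrinkage. The dose is 2 mg/g × 0.5 g.

Sample sheet: about 1 mg of intact carrier particles per loaded grid, and zero for particle-free grids.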